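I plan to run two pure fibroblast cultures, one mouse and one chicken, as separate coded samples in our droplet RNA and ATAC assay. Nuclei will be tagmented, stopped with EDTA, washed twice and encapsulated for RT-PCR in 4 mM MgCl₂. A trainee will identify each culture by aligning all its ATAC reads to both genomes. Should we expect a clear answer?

You are restoring a cofactor to a reaction that was only paused, which can let it generate new products. In this assay, 4 mM MgCl₂ helps RNA recovery but lowers the fraction of ATAC reads in peaks, probably through lingering Tn5 and free adapters. People mapping accessibility counter that with decoy DNA and an adapter blocker.

For those extra fragments to mislead you, though, the answer must depend on where within a genome the reads fall. Yours depends only on which genome they match. An off-peak chicken fragment is still chicken DNA. Expect each sample to align overwhelmingly to its own species, and go ahead with the mix you have.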